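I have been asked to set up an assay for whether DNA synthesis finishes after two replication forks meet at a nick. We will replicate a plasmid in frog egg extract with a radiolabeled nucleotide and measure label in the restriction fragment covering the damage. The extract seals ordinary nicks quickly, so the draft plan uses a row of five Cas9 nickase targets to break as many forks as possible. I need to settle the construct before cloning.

Five targets put five Cas9 molecules on the very stretch that has to be repaired. Such an array collapses most forks but can hold synthesis at the no-repair level, probably because Cas9 stays bound. That mechanism is unproven, but I would risk building a negative answer into my construct.

Do I need Cas9? Any nick will do here, so I will alternate six tet operators with five same-strand Nb.BsmI sites, repeating every 23 bp. I will nick in vitro and gel-purify the circles to remove the enzyme. Tet repressor, prebound for an hour and also added to the extract, will inhibit religation without stopping forks. Omitting it gives my no-collapse control.

I also need a baseline. Early undigested samples give the collapsed fraction, f = 2L/(L + C), from linear and circular monomer signals. At two hours I will purify with phenol–chloroform, digest, and normalize the spanning fragment, including slightly shortened versions, to a control fragment and the no-collapse reaction. Repair means exceeding 1 − f/2, adjusted for replication efficiency.

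If Cas9 becomes necessary, I will use one target and the same correction.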